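A plankton ecologist would naturally assume that if the symbiont Richelia shines orange in one diatom on a filter, it would show up in all of them. Yet in some blooms of another host it shines red, for unexplained reasons, and goes uncounted. Success with one form says little about a method's ability to find the others.

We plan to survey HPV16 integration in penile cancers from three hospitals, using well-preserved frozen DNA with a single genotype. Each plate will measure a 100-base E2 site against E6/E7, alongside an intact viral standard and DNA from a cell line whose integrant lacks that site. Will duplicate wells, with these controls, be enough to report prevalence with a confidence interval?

This plan also validates its detector on a form that it is certain to find, so other forms could be missed while every control passes.

- Orange fluorescence matches loss of the E2 site.
- The visible symbionts match the control cell line.
- The red symbionts match integrants broken elsewhere.
- Apparently empty hosts match apparently episomal tumours.

Extra wells would improve precision without recovering those tumours, and the interval could surround too low a prevalence. Cervical testing with E2 alone overlooks roughly one integration in four. The penile figure must be checked separately.

Ecologists can crush cells and look inside, but a qPCR ratio sees nothing unless an amplicon is interrupted. Therefore, cover the whole E1–L1 stretch with five tiles of 1–2 kb, including L2 and L1, and use a similarly long E6/E7 reference. Count a tumour when any tile is depleted. Measure intact controls repeatedly to choose the cutoff and the number of wells, and compare a subset with junction sequencing before reporting prevalence.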